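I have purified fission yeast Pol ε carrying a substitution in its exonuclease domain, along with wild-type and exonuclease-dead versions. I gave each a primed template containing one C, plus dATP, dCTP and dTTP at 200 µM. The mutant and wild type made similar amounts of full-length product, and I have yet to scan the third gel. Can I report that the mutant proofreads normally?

Not yet. Under these conditions, wild-type human Pol ε crosses C about as readily as exonuclease-dead enzyme, mostly inserting A, so your template could hide a defect. Repeat with a single template A, G or T, omitting its partner nucleotide. Use activity-matched enzymes, 200 µM of each remaining dNTP and a several-hundredfold DNA excess. Compare 100 × full-length / (full-length + stalled) over four minutes. Findings vary between labs, and yeast may differ, so confirm that your wild-type and dead controls separate before judging the mutant.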